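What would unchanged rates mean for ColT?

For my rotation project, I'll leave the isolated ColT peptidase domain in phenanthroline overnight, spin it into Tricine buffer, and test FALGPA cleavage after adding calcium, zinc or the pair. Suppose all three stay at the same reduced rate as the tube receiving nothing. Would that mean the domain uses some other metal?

No. Expect that pattern after phenanthroline even with the right metals. Following overnight EDTA, this domain does regain activity when given zinc and calcium together, up to roughly fourfold over a substantial baseline. Either alone does little.

Results are mixed across labs, so see for yourself: run EDTA, phenanthroline and chelator-free tubes in parallel with equal solvent, desalt, and repeat your additions, keeping the metals in the assay buffer too. Compare each rate with its no-metal partner. If only EDTA permits rescue, use EDTA and keep zinc and calcium as your answer.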